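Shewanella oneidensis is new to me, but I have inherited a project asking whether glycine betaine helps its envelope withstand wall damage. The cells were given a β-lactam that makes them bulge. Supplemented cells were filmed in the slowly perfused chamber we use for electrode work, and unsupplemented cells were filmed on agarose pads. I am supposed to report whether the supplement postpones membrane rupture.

Most people would start by testing the difference between the two median lifetimes. However, that difference combines betaine with perfusion. An attached bulge grows toward rupture, since its tension is pR/2 for turgor pressure p and radius R. A weak current can separate it from the cell, leaving a lasting sphere that no longer grows. I could mistake that for a sturdier envelope.

My priority is therefore a betaine-free chamber run with the same drug, pumping rate and medium exchange. In both chamber groups, I will time bulges from a radius of 0.2 μm and watch for gaps or independent motion. Those count as detachment, a competing outcome, with the cell's fate noted separately. Bulges lost from view are censored. My report will show how often detachment occurs and how lifetimes look with those bulges included and omitted.

Support for this concern is modest and comes from E. coli, so Shewanella may behave differently. I will check whether the radii of my longest survivors level off after separation.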